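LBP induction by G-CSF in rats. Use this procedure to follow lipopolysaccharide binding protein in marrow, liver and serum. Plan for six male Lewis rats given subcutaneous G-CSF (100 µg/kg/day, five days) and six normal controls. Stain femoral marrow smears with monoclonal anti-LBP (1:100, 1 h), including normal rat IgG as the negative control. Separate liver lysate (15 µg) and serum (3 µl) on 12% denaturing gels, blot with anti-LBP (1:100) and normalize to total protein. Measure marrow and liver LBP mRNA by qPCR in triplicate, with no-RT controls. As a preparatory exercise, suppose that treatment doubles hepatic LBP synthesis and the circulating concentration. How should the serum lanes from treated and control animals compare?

G-CSF expands the neutrophil lineage, whose granules contain BPI, a relative of LBP with a similar molecular mass. Could antibody cross-reaction distort the serum comparison? BPI is mostly retained in cells and typically circulates at roughly nanograms per millilitre, whereas LBP circulates at micrograms per millilitre. Even a substantial rise in neutrophils would leave BPI a minor contributor, and the monoclonal antibody would also have to recognize it well. The possibility bears on identifying stained marrow cells, but it does not alter the serum prediction.

Expect the same LBP band, at roughly 60 kDa, in both groups, with about twice the signal in treated animals when detection is within its linear range. Each lane receives 3 µl of serum, so twice the concentration means twice the LBP loaded. LBP is such a small fraction of serum protein that doubling it leaves the total essentially unchanged. Individual rats will vary, but the normalized mean for the six treated animals should be about twice the control mean.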